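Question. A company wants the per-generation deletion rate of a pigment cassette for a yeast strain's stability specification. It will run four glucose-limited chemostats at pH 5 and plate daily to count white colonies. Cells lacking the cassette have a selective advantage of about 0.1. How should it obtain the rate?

Model answer. The rate must be inferred through a model, and any structure wrongly held fixed will distort the values left free. In NMR binding studies, forcing free and bound protein to share a signal decay rate can give a convincing fit with the wrong affinity.

The tempting simplification here is Wright–Fisher, which omits start-up, overlapping generations and nutrient-dependent growth. The deletion rate would absorb the timing error, and an acceptable strain might be rejected.

At this advantage, Wright–Fisher is known to overestimate chemostat rates roughly three- to fivefold, even with effective population size matched. The company should instead simulate glucose, division, washout and mutation from inoculation onwards, including other beneficial mutants. It should fit each vessel separately with that model, vary the assumptions about competing mutations, and name the model beside the specified rate.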